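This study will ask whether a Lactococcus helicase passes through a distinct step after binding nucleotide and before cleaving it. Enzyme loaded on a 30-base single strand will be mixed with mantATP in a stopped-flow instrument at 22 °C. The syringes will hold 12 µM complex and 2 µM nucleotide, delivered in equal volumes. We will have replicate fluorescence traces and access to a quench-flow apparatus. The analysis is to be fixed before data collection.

Traces will be fitted with one and two exponentials, but the number of phases will not be taken as the number of steps. Limited evidence from PcrA shows that a slow rise visible with deac-aminoATP can be inapparent with mantATP. Whether product release cancels that rise or mant fails to sense it is unresolved.

If our trace has only a fast phase, we will first confirm hydrolysis. We will then record binding of mantADP to the enzyme-DNA complex at several concentrations, with nucleotide in large excess. The line kobs = kon[mantADP] + koff will supply both constants, and displacement with unlabeled ADP will check koff. From Kd = koff/kon, we will estimate product retention as [E]/([E] + Kd). Here [E] is 6 µM, because mixing halves the syringe concentration.

We will apply no pass mark, as none is established, although roughly two-thirds retention suffices for RecD2. If much product would dissociate, we will move to a hydrolyzable analog with a more tightly held diphosphate. Deac-aminoATP serves this purpose for PcrA, and we will measure its product's affinity for our enzyme. If retention is nearly complete, we will consider masking unlikely and still try the second label for its possibly different sensitivity.

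Any slow phase will undergo the following tests.

1. We will vary enzyme concentration and require an unchanged rate.
2. For mant, we will require that the phase remain with the single isomer 3′-mant-2′-deoxyATP.
3. We will measure cleavage by quench-flow and phosphate release by biosensor with the same analog. Agreement will not establish order, because fast chemistry adopts the rate of a slow step ahead of it.
4. We will substitute identically labeled ATPγS and verify that hydrolysis is negligible throughout the trace.

Rates will be reported as specific to the analog, and any claim that the step limits cleavage will be described as an inference. We will declare a step before cleavage only if the phase passes the first two tests and persists in the fourth. Other outcomes will be reported as unresolved.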